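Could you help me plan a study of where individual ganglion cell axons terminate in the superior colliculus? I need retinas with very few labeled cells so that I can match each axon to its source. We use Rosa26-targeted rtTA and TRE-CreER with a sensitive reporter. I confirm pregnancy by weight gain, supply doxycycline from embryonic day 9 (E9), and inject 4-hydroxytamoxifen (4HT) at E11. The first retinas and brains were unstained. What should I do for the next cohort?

Your mapping depends on moving doxycycline forward to E2–E4, so schedule it from the plug without waiting for weight gain. After about E5, the unused Tet promoter responds poorly, probably because it has been silenced, and larger 4HT injections will not rescue labeling. Try 1 mg/mL in drinking water from E3 through E12, treating that concentration as provisional. Keep 4HT at E11 and titrate it with the doxycycline fixed. Add doxycycline-only litters to check background, and confirm that the retinas contain isolated cells before you section any brains.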